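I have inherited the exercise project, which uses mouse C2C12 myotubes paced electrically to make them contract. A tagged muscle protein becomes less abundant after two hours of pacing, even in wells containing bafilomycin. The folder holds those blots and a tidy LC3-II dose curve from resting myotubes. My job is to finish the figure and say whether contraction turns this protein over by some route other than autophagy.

These bands arise from a balance between production and destruction. LC3-II forms as autophagosomes are built, and some is destroyed in lysosomes. Bafilomycin prevents lysosomal acidification, so the band grows. Electrical stimulation can take away most of that growth, which means the resting dose curve cannot tell me whether the paced wells were blocked. The evidence is slim and comes from neural cells, so I must find out whether muscle behaves similarly.

I will set up resting vehicle, resting drug, paced vehicle and paced drug wells, with unpowered electrodes in the resting ones. All will express the tagged protein, and I will add an empty-vector set if I can, because overexpression may change the response.

Bafilomycin will stay on for six hours, with pacing from hour four. Above all, I will lyse every well as pacing finishes. A rest period could refill the LC3-II pool and make a doubtful block look sound.

I will normalize LC3-II to a loading control and use the less responsive p62 only for support. Once I see that the drug raises LC3-II at rest, I will calculate:

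R = (paced drug − paced vehicle) / (resting drug − resting vehicle).

If R stays near one across independent cultures, continued protein loss counts against autophagy. If it falls well below one, beyond replicate noise, I cannot make that claim.

A low R would not prove that degradation had resumed, since fewer new autophagosomes, inactivated drug or injured myotubes could also explain it. I would assess viability, read lysosomal acidity with a pH-sensitive probe, and pace cell-free medium containing the drug before testing it on fresh myotubes. I could then change the dose, inhibit lysosomal proteases or deplete ATG7. Those remedies are reasoned but unproven, and each would need its own validation during pacing.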